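To map cortical activity, neuroscientists film a calcium indicator through a mouse's cleared skull. My reading warns that running also changes how much light blood absorbs, producing a rise, possibly from vessel constriction, and then a decline. Averaging more runs preserves this imitation of neural activity.

Pharmacologists count surviving parasites inside cells by red fluorescence. Some flavonols add light of their own, probably from compound that washing leaves behind, and extra wells merely repeat the understated potency. In both fields, a bystander alters the channel systematically.

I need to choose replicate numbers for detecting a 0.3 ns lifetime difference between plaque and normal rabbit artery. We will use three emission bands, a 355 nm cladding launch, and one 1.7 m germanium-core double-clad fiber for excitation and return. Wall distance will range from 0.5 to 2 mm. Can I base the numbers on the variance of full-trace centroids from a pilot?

Those centroids pool every source in the channel, so I would be treating a bystander's influence as biology. My equivalent of blood or flavonol is the fluorescing fiber, whose share varies with wall distance and brightness. A change of just two percentage points shifts the centroid by about 0.3 ns. I could order too many animals and still find a false difference.

My background is easier to isolate than theirs, since it comes largely from the launch end rather than the whole fiber. It forms an early burst, with the artery's light about 17 ns behind after the round trip. I will save raw pilot waveforms and gate each band from the trough onward, keeping the entire rise and five to seven lifetimes. Once saline is flat inside the gate and a dye's lifetime is independent of distance, I will calculate replicate numbers from the between-animal variance of the gated lifetimes.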